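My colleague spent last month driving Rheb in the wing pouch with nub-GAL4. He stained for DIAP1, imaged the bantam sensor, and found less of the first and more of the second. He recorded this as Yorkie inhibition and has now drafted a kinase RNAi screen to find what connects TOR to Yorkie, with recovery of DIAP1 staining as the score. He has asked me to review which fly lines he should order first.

Most people would start with Hippo and Warts lines, but there may be no Yorkie inhibition to explain. High TOR can lower DIAP1 and bantam together while Yorkie activity appears intact. Evidence is limited, so check before ordering. Measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter against a Yorkie-knockdown control, resolving conflicts by enhancer chromatin immunoprecipitation. Localization and phosphorylation cannot substitute, since low TOR makes pouch Yorkie look activated while binding and output fall. If the reporters hold steady, redesign the screen around DIAP1 regulation.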